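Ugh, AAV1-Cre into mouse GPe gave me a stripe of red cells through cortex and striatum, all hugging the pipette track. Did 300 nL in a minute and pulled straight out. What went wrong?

Almost certainly backflow. At 300 nL in a minute, the tissue couldn't absorb the virus, and pulling straight out drew it up the track. Even a trace of Cre switches on a reporter.

Next time, inject 50 to 100 nL at 20 to 30 nL/min through a 20 to 30 µm tip, wait 10 minutes, and withdraw over 2 to 3 minutes. Rinse the outside of the loaded pipette with saline before entry. If the stripe persists, dilute the virus about tenfold for local labeling, but keep it concentrated for transsynaptic tracing and try an angled approach that avoids the areas you'll count.

Use this brain to check coordinates only. Even with a clean injection, expect some red striatal cells. Although striatum projects to GPe and AAV1 also travels retrogradely, they may be mainly GPe recipients. That may not hold in every setup, so check yours by staining striosomes for mu-opioid receptor. A strong matrix bias, like that of GPe axons, supports transsynaptic spread, while an even distribution matching FluoroGold from GPe suggests retrograde labeling.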